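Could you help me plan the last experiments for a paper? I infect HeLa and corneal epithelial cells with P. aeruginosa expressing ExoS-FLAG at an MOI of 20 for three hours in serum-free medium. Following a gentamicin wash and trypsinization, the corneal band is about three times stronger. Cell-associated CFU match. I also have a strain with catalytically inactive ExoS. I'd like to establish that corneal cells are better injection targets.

First find out whether the corneal cells internalize more bacteria. Matching CFU only shows that inside plus outside is equal. Pseudomonas uptake can vary severalfold between lines, and trypsin cannot reach ExoS held in or released by internal bacteria. That alone could give you a threefold difference.

1. Seed both lines on chamber slides and infect alongside fresh blot samples, using serum-free medium, MOI 20, and three hours. Add an earlier point while cells are still flat.

2. Label unpermeabilized cells with an antibody against the Pseudomonas surface in red. Fix, permeabilize, and label all bacteria in green. Green-only bacteria are internal. Stain FLAG and actin in your remaining channels.

3. Record internal and external bacteria separately for roughly 150 cells per condition, spread across independent experiments. These counts matter most. Note any FLAG concentrated around internal bacteria, which suggests secretion from within.

4. Divide the corneal value by the HeLa value for FLAG signal, internal bacteria per cell, and external bacteria per cell. An internal ratio near your blot ratio points toward uptake. Dividing FLAG by external counts won't help, because the internal contribution remains in the numerator.

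5. Repeat both blot and counts with the inactive strain and any treatments. ExoS itself affects uptake, so you cannot reuse counts. Plot FLAG against internal bacteria, and see whether the bands converge wherever uptake does.

6. Probe the active-ExoS lysates for the RalA mobility shift. If corneal cells contain more ExoS but modify less RalA, their band may overstate what reaches host targets.

If uptake is negligible or alike, your injection interpretation is reasonable. If FLAG tracks uptake, report greater cell-associated ExoS accompanying greater internalization. That would be a correlation, which neither measures ExoS remaining inside bacteria nor rules out an added injection difference. There is no established correction factor.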